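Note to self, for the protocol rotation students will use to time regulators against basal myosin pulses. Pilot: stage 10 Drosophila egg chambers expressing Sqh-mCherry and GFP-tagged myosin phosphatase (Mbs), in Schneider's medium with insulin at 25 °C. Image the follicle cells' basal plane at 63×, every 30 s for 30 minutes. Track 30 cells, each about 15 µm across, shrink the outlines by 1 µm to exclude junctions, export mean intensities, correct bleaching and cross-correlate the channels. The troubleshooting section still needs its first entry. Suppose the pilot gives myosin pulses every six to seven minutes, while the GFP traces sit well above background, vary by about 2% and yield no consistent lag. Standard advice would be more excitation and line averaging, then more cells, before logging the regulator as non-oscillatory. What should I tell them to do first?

Clear myosin pulses every six to seven minutes indicate that the chambers are healthy, the plane is right and tracking works. Sampling every 30 s gives about 13 frames per cycle, enough to see a partner oscillation. GFP well above background with only 2% variation is not obviously short of photons, and more excitation would add bleaching and damage. A smooth bleaching correction should not erase pulses this fast, while a lag shorter than one frame would still give a consistent peak at zero.

What matters next is where Mbs comes from when it joins a pulse. It may be recruited to basal fibres from nearby cytoplasm, much of which lies within the same outline and optical section. Those molecules would be counted both before and after binding. Exchange with deeper cytoplasm or the excluded junctions would change the mean, but movement within the measured region would not. Averaging across nearly the whole cell could therefore turn strong local recruitment into a flat trace, leaving little to cross-correlate. Myosin's visible pulses do not exclude this, because it may draw more heavily on a pool outside the plane. More light or more cells would not restore the spatial information discarded at export.

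Mbs could also stay in place while its activity cycles, or truly be constant, but cell means cannot distinguish either from redistribution. The existing movies can reveal redistribution at no further cost, making reanalysis clearly the best first step, although hidden pulses remain only a possibility.

The entry should read: “Before changing acquisition, reopen the movies and measure GFP on the basal fibres relative to the remainder of the same cell, then cross-correlate that ratio with myosin. Define the fibre region from time-averaged Sqh in each tracked cell, so that a mask changing with every pulse cannot create an oscillation. If a signal appears at zero lag, check a Sqh-mCherry-only chamber for bleed-through.”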